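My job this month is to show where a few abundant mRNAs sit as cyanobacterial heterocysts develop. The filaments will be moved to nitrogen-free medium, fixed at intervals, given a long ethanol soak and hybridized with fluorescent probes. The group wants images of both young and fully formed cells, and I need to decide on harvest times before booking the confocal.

I should keep harvesting even if the day-old heterocysts come up blank. Signal can be dependable through roughly 20 hours, missing at 24 and back at 48, probably because the new envelope seals and later loosens. So I will collect at 12, 20, 24, 36 and 48 hours, which also tests whether this thinly documented schedule fits our strain. I must not call late labeled cells proheterocysts by default. Weak pigment fluorescence plus a thick brightfield envelope means mature, and I will record the fraction labeled for each stage and harvest.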